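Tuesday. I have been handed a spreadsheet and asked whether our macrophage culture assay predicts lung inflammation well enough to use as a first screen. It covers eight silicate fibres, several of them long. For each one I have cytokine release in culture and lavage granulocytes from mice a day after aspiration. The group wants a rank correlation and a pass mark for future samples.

First I need sections of unlavaged lungs, matched for dose and day, with every lobe scored under code for inflammatory lesions. Without them my reference order could be inverted: long fibres can inflame tissue badly yet yield modest counts, perhaps because congested areas wash out poorly. I might then fault the culture assay for being right. I'll base the pass mark on fibres whose slides and counts agree, and report those with severe lesions but modest counts as unresolved, never as negatives. The bias is poorly documented, so I'll check each fibre and rescale nothing.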